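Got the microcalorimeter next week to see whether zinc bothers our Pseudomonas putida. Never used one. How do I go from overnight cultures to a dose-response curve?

Grow the cells in sealed ampoules across a range of zinc concentrations, take a growth rate from each heat flow curve, and plot that against dose. Do a zinc-free run first to learn the loading and timing, and set the instrument to 30 °C the day before.

Use a MOPS or Tris minimal medium with about 10 mM glucose and glycerophosphate as the phosphorus source, because ordinary phosphate precipitates zinc. LB will do for a rough screen, but it binds zinc and understates toxicity. Grow the overnight in your test medium, subculture to exponential phase, and dilute to an OD600 of about 0.001, so that growth becomes detectable after the instrument settles.

From a filter-sterilised zinc sulfate stock, try 0, 0.03, 0.1, 0.3, 1 and 3 mM, then narrow to twofold steps around the drop. Include a sterile medium blank, and aim for three independent cultures, with a control in every run. Put 1 mL in each sterile 4 mL ampoule, or fill other sizes a quarter full. Keep volumes identical, since P. putida needs oxygen and supply often sets the peak height.

Seal, check that the caps won't turn, wipe the ampoules clean and note the inoculation time. Hold them in the equilibration position for about 15 minutes, lower them, and record for 24 to 48 hours, ignoring roughly the first hour.

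Subtract the baseline and plot the natural log of heat flow against time. The slope of the early straight section is the growth rate. Express it as a percentage of the control, counting no growth as zero, and fit a log-logistic curve against concentration (drc in R does this) for an EC50 with its confidence interval. Note the time to reach a fixed heat flow too, since zinc may mainly lengthen the lag. Total heat is a poor guide, because slowed cultures can eventually use up the same oxygen.

Before calling a dose harmless, overlay it on the control as heat flow against cumulative heat, which removes delays and makes matching peaks and shoulders easier to compare. A metal can leave early growth almost unchanged yet alter a later metabolic phase. Report any such change that repeats and grows with dose, and state that your EC50 describes early growth rate.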